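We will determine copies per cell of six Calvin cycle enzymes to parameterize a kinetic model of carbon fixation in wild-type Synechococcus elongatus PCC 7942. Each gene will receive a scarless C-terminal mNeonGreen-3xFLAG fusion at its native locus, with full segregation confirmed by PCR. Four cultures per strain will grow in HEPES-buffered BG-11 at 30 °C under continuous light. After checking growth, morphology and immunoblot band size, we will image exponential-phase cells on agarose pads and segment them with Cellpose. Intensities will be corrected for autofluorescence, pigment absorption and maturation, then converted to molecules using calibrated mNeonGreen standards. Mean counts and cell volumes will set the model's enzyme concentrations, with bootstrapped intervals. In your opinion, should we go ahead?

Your model needs enzyme concentrations in wild-type cells, whereas the images will count fusion proteins in six engineered strains. The question is whether those amounts are the same.

The optical risks seem well covered. Pigments both fluoresce and absorb, and some mNeonGreen will be immature, but you correct for each. Full segregation excludes untagged chromosome copies, and the immunoblot should reveal substantial cleavage. Dim conditions on an agarose pad could redistribute phosphoribulokinase and GAPDH into CP12 complexes, but should barely change their totals during brief imaging.

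The tag is more troubling, because it adds roughly 30 kDa to every subunit of enzymes that mostly form oligomers. If Rubisco is among your six, each holoenzyme would carry eight fluorescent proteins while having to assemble and pack with CcmM inside the carboxysome. That could change how much is packaged and how much accumulates, and full segregation leaves no untagged subunits to relieve the crowding. An insertion after rbcL could also alter expression of the downstream rbcS. For the other enzymes, a new C-terminus and a longer transcript could change assembly, degradation or message stability, by different amounts in each case.

Your checks would not reliably expose this. Band size shows that a fusion is intact, but says nothing about native abundance. Growth can remain normal because several Calvin cycle enzymes have spare capacity, or because cells compensate by making more of an impaired enzyme. You could therefore count the fusions accurately and still give the model the wrong concentrations.

I would go ahead with one addition: quantify the six enzymes by targeted mass spectrometry with isotope-labelled peptide standards, using whole-cell lysates from counted, identically grown wild-type and tagged cells. Use the wild-type values wherever they disagree. I cannot predict which fusions will shift, but I am fairly sure the risk is too large to leave untested.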